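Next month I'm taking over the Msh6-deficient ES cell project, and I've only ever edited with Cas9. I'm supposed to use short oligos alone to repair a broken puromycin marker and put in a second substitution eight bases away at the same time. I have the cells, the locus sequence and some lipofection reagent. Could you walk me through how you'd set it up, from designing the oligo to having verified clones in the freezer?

Start by confirming the marker defect and running a puromycin kill curve, around 0.5 to 2 µg/mL. Msh6 loss lets substitutions escape mismatch repair, but loops of several bases are still repaired through Msh3.

Order a purified 25-mer with the repair at position 13 as a locked nucleic acid (LNA), on the strand that puts the second change at position 5 from the 5′ end. Make linkages 5–6, 6–7 and 7–8 phosphorothioate, since an endonuclease otherwise appears to cut between the changes and discard the outer one. Protecting the 5′ terminus won't prevent this. Check that the second change preserves marker function. Retention may vary by locus, so pilot an unprotected version and the opposite strand too, comparing double-edited colonies per cell plated.

Seed about 300,000 cells per gelatinised six-well well, and next day lipofect 1 to 3 µg of oligo. Include no-oligo and repair-only controls. Replate onto 10 cm dishes after 24 hours, start puromycin at 48 to 72 hours, and select for 7 to 10 days. Any feeders must be resistant. Expect far lower frequencies than with Cas9, so transfect several wells and keep them separate for independent clones. If delivery is poor, try electroporation.

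Pick about 48 colonies, because some will carry only the repair. Duplicate the plate, freeze one copy, and sequence the other with primers at least 100 bases from the edits. With the protected oligo, sequencing about ten should be enough. Subclone any with mixed traces.

Expand three independent double-edited clones, resequence, check mycoplasma and chromosome counts, and bank at least five vials each in medium with 10% DMSO in liquid nitrogen. Keep passages low, as these cells accumulate mutations, and freeze a repair-only clone as your control.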